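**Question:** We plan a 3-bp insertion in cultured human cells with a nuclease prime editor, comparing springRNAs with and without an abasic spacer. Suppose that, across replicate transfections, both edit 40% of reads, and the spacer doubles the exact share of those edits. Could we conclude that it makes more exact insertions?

**Best answer:** You are dividing by something the guide could alter, and such a fraction can climb just because its base contracts. That happens in zebrafish embryos, where the spacer suppresses scaffold-containing products without detectably adding exact ones. There, a severalfold gain calls for a pegRNA with a short homology arm.

The illusion needs the edited pool to shrink, though, and yours stays at 40%. Twice the share of an equal pool is twice as many exact insertions. Cultured human cells are also where the spacer is known to help. So yes, draw that conclusion for this locus, and go ahead with the spacer.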